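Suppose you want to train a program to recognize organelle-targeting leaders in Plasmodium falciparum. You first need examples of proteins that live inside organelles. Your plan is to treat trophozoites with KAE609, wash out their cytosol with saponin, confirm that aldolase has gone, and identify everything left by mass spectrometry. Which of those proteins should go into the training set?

Take them all and you may teach your program that cytosolic proteins are organellar. Aldolase can be gone at 100 nM KAE609 while some cytosolic protein remains. We know of an enzyme that only partly leaves at that dose and leaves entirely at 1 µM, with the mitochondrion and apicoplast still giving strong signals.

So make three preparations, using 0, 100 nM and 1 µM for two hours, then 0.05% saponin and two PBS washes. Start with synchronized trophozoites, around 30 to 34 hours old, in normal-sodium medium, and use saponin you have tested for drug-dependent aldolase release. Rings never become sensitive in this assay, so they could carry cytosol straight into your dataset. If aldolase lingers, examine stage and saponin before adding drug. EXP2, your membrane control, should hold steady.

Now, surviving 1 µM only makes a protein a candidate. Membrane proteins survive too, and clean separation hasn't been demonstrated across the proteome. Draw your shortlist from the 1 µM pellet, and train on the entries that imaging places in an organelle.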